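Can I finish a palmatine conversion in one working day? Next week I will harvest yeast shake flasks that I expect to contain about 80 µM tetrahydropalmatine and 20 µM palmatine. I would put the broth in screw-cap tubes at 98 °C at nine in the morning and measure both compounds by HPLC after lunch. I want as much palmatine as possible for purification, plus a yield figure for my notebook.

Most people would look for a nearly flat tetrahydropalmatine peak after lunch and switch off the block. Doing so can cost about three quarters of the palmatine you could make, because the substrate disappears far sooner than the product arrives. Budget about 36 hours instead.

Keep an unheated sample to establish your true starting concentrations. With the values you expect, your palmatine standards should reach 100 µM, and net yield will be (P − 20)/80, where P is the later palmatine concentration in µM. If P were 68, for example, you would record 60%. Dividing 68 by 80 would give a flattering 85%. Broths finish anywhere between about a third and 80%, so you cannot borrow someone else's figure.

Fill replicate tubes equally, leaving air above the liquid, then seal and weigh them. Pull some at 4, 12, 24, 36 and 48 hours, and reweigh to adjust for evaporation. Start purifying when palmatine no longer gains more than replicate error from one sampling to the next, and give future batches the earliest time that reached the top value.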